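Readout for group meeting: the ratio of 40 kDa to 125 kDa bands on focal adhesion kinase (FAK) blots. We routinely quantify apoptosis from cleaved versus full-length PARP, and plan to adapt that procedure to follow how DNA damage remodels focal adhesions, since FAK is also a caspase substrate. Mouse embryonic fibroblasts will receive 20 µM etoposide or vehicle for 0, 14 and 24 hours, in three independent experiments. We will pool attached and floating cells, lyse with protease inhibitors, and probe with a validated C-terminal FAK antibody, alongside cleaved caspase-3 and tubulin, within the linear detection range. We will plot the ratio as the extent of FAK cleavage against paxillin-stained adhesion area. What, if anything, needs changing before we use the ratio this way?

The ratio measures cleavage only if the 40 kDa band comes from cutting the 125 kDa protein. Pooling floating cells prevents loss of apoptotic material, protease inhibitors limit cutting after lysis, and linear detection makes the intensities usable. None of these establishes the origin of the small band.

Caspase cleavage can release C-terminal FAK fragments of roughly 35–40 kDa. Unlike the PARP assay, however, this one has a natural mimic. The FAK gene also encodes FRNK, a separately transcribed C-terminal protein of about 41–43 kDa. A validated C-terminal antibody can recognise both, and a routine gel may not separate them. Whether these fibroblasts express FRNK, or change its expression after etoposide, is unknown.

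The possible error is substantial. If FRNK were present at a tenth of the FAK signal, it would resemble about 9% cleavage. Vehicle samples would reveal that baseline, but 14–24 hours is ample time for expression to change, and a fall in full-length FAK would raise the ratio further. Cleaved caspase-3 would show that apoptosis is occurring without identifying the band. Moreover, FRNK itself can displace FAK from adhesions, so a convincing correlation with paxillin area could arise without cleavage.

The plot also compares different populations. Floating cells are likely to contribute disproportionately to the fragment, whereas paxillin area comes only from attached cells. The pooled ratio could therefore rise with no cleavage in the cells being imaged.

Two changes are needed before the ratio is used. Add etoposide and vehicle arms with a pan-caspase inhibitor such as Q-VD-OPh, confirming inhibition with the existing PARP assay, and count only the inhibitor-sensitive 40 kDa signal as evidence of caspase cleavage. Then blot attached and floating cells separately, plotting only the attached-cell value against adhesion area.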